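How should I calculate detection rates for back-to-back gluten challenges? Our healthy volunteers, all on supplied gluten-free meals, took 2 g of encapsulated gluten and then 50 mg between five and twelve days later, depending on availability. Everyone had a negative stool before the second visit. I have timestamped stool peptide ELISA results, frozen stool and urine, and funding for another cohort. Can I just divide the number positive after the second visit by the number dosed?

That would probably overstate detection. Peptides from 2 g can reappear after days of negative stools, a week or more after dosing, and at much the same concentration as 50 mg produces. Your pre-visit negatives do not show that the first dose had finished.

1. Firm up the measurements. Homogenise every bowel movement and run at least two aliquots, since peptides may be unevenly distributed. Test the urine for fresh exposure, remembering that it can miss small doses.

2. Calculate each positive's delay from both doses. Use 0.5–3 days as the window for 50 mg, and 0.5 to at least 8 days for 2 g.

3. Credit a dose only when its window alone contains the positive. This matters most. Someone redosed on day 5 and positive only on day 7 is "indeterminate, possible carryover", whatever negatives came between. The timing fits the new dose, but late excretion remains possible. Someone redosed on day 12 and positive on day 13 can provisionally count as detected.

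4. Give two rates. With D clear detections, I indeterminate people and N dosed, these are (D + I)/N and D/N. If everyone's windows overlap, state that the design cannot isolate 50 mg.

5. Estimate carryover in new volunteers given only 2 g, matching the sampling times and negative-stool requirement. Call their positive fraction c and your observed fraction q. Assuming independence, q = p + (1 − p)c, so true detection is p = (q − c)/(1 − c). If q were 0.60 and c were 0.20, p would be 0.50. This corrects the group rate without settling any individual's source.

6. In future, give 50 mg first and allow about four days. After gram doses or a normal diet, require negative stools and more than a week's wait. Two weeks is conservative but untested.

The windows have little evidence behind them, which makes step 5 worthwhile. They may also shift with ordinary food, children, coeliac disease or lateral flow tests.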